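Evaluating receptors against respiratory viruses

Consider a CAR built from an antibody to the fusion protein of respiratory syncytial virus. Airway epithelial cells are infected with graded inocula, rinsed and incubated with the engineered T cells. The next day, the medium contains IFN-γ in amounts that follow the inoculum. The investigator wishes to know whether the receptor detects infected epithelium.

The fusion protein also covers virus particles, which continue to emerge after rinsing. Because particles can stimulate a CAR directly, the dose response could arise without any recognition of epithelium.

The essential control omits the epithelial cells. Incubate 50,000 T cells for 24 hours with purified virions at zero and 0.5–8 infectious units per cell, then assay the medium. Compare the specific CAR with an irrelevant CAR and non-transduced cells, confirming responsiveness with anti-CD3/CD28. Secretion restricted to the specific CAR indicates particle recognition. Evidence across viruses is sparse, so each receptor needs this test.

To judge whether particles could account for the original signal, quantify released virus by qPCR at each inoculum and test matching genome counts. Do not subtract the resulting values, because the two stimuli need not be additive.

Recognition of epithelium requires separate support, such as staining of unpermeabilised infected cells together with lysis exceeding that caused by control T cells. If particles are stimulatory or untested, attribute the IFN-γ to antigen on cells, virions or both.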